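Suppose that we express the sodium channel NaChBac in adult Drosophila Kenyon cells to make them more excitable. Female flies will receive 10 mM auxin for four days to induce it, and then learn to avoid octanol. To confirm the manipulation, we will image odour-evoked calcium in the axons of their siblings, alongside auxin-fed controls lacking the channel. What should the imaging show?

The measurement lies downstream of the process we care about, and records an outcome without its origin. When an outcome has two sources, one can fail while the other keeps the reading up. Non-replicating virus particles, opened too gently, go on making DNA without a molecule that normally stabilises their shell, possibly because leftover membrane supports it instead.

Here the outcome is calcium entry, and its assumed source is spiking. Although NaChBac excites some neurons, it nearly abolishes spikes in Kenyon cells, a fact that no analogy could supply. Its slow depolarisations probably still admit calcium, helped by local compensation. Expect roughly normal axonal responses at four days, and so a large overestimate of excitability.

Normal axonal calcium cannot establish that these cells fire. Make whole-cell recordings from cell bodies in vivo on day four, using about ten cells per group. Hold near −60 mV and inject one-second steps from −40 to +100 pA in 10 pA increments. Plot fast, narrow spikes against current, scoring plateaus longer than 100 ms separately. If patching is impossible, image the cell bodies, whose responses remain reduced.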